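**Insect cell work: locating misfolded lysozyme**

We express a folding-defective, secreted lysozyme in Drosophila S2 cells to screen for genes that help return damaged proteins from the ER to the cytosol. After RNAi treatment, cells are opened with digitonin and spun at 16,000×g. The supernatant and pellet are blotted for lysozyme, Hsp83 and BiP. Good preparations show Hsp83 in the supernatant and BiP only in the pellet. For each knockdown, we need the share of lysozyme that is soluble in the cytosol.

The usual practice counts a BiP-free supernatant as cytosol. However, transport vesicles stay suspended at 16,000×g, and BiP largely remains in the ER and can miss them. That lysozyme signal is only an upper bound on the free protein extracted.

1. Save the pellet and some supernatant, then spin the remainder at 100,000×g for 30 minutes at 4°C. This step matters most because it removes vesicles.
2. Blot every fraction, adding the fly counterpart of ERGIC-53 to verify clearance. The final supernatant should contain Hsp83 and lack both this marker and BiP.
3. Incubate both supernatants with 0.3 mg/ml trypsin for one hour at 4°C without detergent. Free lysozyme should disappear while enclosed lysozyme survives. Include a Triton X-100 control, because survival could otherwise reflect protease resistance.
4. Correct for cell equivalents so that fractions are comparable, then calculate final supernatant / (final supernatant + both pellets).
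5. Check signal peptide cleavage, since cytosolic lysozyme may never have entered the ER.

Evidence on the size of the error comes from qualitative blots in one human line, so measure it in S2 cells.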